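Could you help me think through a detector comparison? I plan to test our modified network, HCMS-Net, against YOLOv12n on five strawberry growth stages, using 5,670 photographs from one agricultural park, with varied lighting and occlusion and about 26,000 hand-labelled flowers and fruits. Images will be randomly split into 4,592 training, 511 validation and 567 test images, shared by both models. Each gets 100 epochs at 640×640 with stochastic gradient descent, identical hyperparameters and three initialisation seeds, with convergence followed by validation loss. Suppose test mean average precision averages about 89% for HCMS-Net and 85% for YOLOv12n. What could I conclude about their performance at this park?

You could reasonably conclude that HCMS-Net detects these growth stages better than YOLOv12n on photographs like yours from this park, by about four points of mean average precision under this training recipe.

With a single split, it is natural to wonder whether the draw happened to favour one model. For that to explain the result, the gap would need to move by about four points between splits. Your 567 test images should contain roughly 2,600 labelled objects, averaging around 500 per stage. Even allowing for uneven classes and correlation among objects in one photograph, I would roughly estimate the sampling error of each score at one point. Both models also face the same images, so an unusually easy or difficult test set moves their scores together and largely cancels in the difference. Likewise, they learn from the same 4,592 images, and another random draw would share about four-fifths of those. Luck in the split could shift the gap by a point or so, but is unlikely to erase it.

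Averaging three seeds reduces the influence of a fortunate initialisation, and the validation curves let you see that both models have converged. Report the two means with their spread across seeds, along with average precision for each stage to show where the gain arises. HCMS-Net would be the more accurate detector of the two at this park.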